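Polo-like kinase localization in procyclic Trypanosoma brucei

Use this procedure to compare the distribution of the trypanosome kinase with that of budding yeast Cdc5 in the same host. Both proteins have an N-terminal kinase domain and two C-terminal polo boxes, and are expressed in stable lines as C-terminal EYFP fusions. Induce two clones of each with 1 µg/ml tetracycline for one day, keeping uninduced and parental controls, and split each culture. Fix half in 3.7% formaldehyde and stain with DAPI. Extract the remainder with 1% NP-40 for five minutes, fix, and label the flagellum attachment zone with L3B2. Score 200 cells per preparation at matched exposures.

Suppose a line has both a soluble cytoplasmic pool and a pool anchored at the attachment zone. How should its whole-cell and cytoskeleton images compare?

Whole cells should show diffuse cytoplasmic fluorescence that partly masks the attachment zone, and extraction should remove that haze. The EYFP tag could impair kinase activity, which would matter when asking whether the fusion works as an enzyme. To alter this comparison, however, it would have to abolish anchoring, and this line has an anchored pool. Both preparations contain the same fusion, and detergent separates soluble from bound protein whether or not it is active. Expect cytoskeletons to be dimmer overall at matched exposures, with a retained spot or line that overlaps L3B2 staining and stands out more clearly than in whole cells.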